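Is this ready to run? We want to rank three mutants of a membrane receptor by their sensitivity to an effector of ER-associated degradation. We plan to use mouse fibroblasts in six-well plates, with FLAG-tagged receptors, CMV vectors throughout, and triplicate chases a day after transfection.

You would be comparing variants at what may be far above their natural level, and abundance tends to flatten differences. In mice, for example, extra copies of a weakened transcription factor protein can partly conceal its defect. Your excess receptor might instead exceed the cells' disposal capacity, making all three mutants seem equally stable.

In HeLa, CMV-driven MHC class I can escape degradation even when abundant effector binds it, probably by saturating that machinery. For your cells this is only a suspicion, so run a pilot first. Put a known sensitive substrate under a moderate promoter such as SFFV U3, confirm that it really expresses less in your fibroblasts, and try 50 to 500 ng per well at fixed total DNA. If the fraction remaining matches that with CMV, keep your design. If it drops, lower receptor expression until it levels off, and then adjust the effector.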